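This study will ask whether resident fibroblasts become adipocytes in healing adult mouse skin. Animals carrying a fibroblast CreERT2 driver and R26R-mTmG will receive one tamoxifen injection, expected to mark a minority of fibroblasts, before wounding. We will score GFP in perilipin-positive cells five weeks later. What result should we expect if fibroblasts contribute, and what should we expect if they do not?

A contribution may yield green adipocytes, but a count of zero is possible under either hypothesis, since sparse labeling can hide a real fate. Reporter choice is known to matter in embryonic lung, where Wnt2-CreERT2 induced at E8.5 typically marks upwards of ten times more cells with R26R-EYFP than with mTmG. The size and direction of any gap in skin must be measured for our driver.

If routine sections show no labeled adipocytes, we will first search thick, perilipin-stained slices by confocal microscopy. If those are also negative, we will cross the driver to EYFP/mTmG mice. Two or three litters will receive the same pulse and wound, and one will be wounded without induction to assess leak. Outcomes will be total labeled cells, measured by flow cytometry with separate GFP and YFP filters, and labeled adipocytes, measured by matched imaging.

Comparable counts will indicate that this reporter choice matters little. Lower counts with identical fates will indicate underlabeling. Adipocytes marked by just one reporter, with negative uninduced controls, will show that the other misses them. We will report a zero as "not detected" and argue against a contribution only if both reporters agree.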